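A two-day first annealing can leave a subtractive hybridization with nothing to amplify. I've been reading about this way of enriching the sequences that distinguish two samples. The long incubation sharpens selection, but exhausts the unpaired strands that must meet in the next step. My broader note is that a step can be done too thoroughly for its own purpose.

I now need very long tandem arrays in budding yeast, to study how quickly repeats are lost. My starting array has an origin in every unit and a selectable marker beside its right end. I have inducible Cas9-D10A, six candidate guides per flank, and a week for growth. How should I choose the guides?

This is another two-stage job with an adjustable first stage, so the greatest drive may not give the greatest yield. Nicking stands where the first annealing did, and out-of-register restart of replication must finish the work. If I simply take each flank's winner, I risk slow expansion or none, and arrays too short to study. Nothing suggests that strands run out here. Breaks at both ends might obstruct repair, but that's untested.

The answer is a particular, thinly documented finding about yeast arrays: one strong nick works best with a lesser one opposite. I'll measure the guides singly with the marker in place, since the extra distance may weaken those on the right. Then I'll combine the best with an opposite guide at a third to half its rate, and separately with a weak one, which can still multiply the gain. After three days in triplicate, I'll choose by copies added per generation and confirm tandem structure with long reads.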